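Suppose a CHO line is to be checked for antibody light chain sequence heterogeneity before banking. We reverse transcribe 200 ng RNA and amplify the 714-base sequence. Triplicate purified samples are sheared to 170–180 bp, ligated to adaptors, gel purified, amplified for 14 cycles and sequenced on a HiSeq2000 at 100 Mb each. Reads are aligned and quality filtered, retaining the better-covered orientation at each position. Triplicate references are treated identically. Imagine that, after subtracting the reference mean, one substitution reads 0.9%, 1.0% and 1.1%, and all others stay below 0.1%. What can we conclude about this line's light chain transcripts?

Deep sequencing samples individual molecules copied from the RNA, so the fraction of reads carrying a substitution estimates the fraction of transcripts carrying it. Here, 100 Mb over 714 bases gives roughly 140,000-fold coverage. Even if filtering and keeping one orientation leave only a third of that, a 1% variant is represented by nearly 500 reads per replicate. Subtracting identically treated references removes the reproducible errors of copying and sequencing.

Could preparation or filtering distort that fraction? They would have to treat variant and normal molecules differently. These molecules have the same length and differ by just one base, which shearing places at varying positions within the fragments. They should therefore ligate, migrate and amplify almost identically, and one mismatch will not ordinarily prevent alignment. Losses may make coverage uneven along the sequence, but both versions share those losses at any given position. There is no reason here to expect a bias large enough to alter the interpretation.

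The three measurements average 1.0%, with a standard deviation of 0.1 percentage points, and stand at least tenfold above every other substitution on average. We can conclude that the line expresses a real minor sequence variant in about 1% of its light chain transcripts, with no other substitution detected at 0.1% or above. Translating the affected codon will show whether it is silent or predicts an altered light chain, which is the relevant point for the banking decision.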